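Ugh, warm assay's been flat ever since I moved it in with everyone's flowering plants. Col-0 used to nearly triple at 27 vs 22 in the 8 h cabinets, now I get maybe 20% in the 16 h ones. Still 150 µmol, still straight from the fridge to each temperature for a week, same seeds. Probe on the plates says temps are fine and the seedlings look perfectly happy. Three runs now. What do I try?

It's most likely the longer days. Without long nights, bright light suppresses warm elongation in seedlings warmed from germination, partly through the blue light receptor CRY1.

1. Restore 8 h days by covering the plates with a lightproof box, checking the temperature inside. Run uncovered plates alongside, and if the response returns, you have your answer.
2. If you need long days, grow everything at 22 °C for four days, then move half to 27 °C for four more, at about 100 µmol. Or keep your schedule and dim to about 10 µmol with neutral mesh or filter, equally at both temperatures. The best intensity depends on your lamps, so try a few.
3. If none of these works, compare the lamps, since more blue or less far-red can also suppress elongation.

Include all the treatments in one run to save time. For a bigger window, try 20 versus 28 °C. If you need to match your earlier data, I'd borrow space in the original cabinets, as changing the light or schedule can alter mutant rankings.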